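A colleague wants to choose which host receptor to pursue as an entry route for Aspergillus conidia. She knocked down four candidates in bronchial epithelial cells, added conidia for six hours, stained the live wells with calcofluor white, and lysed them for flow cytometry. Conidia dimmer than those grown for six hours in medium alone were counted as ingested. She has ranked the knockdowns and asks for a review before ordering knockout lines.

Counting dim conidia as ingested is the customary shortcut, but it assumes that conidia outside cells stain like those grown alone. Beside epithelium, they can stain weakly without ever entering, and a control of matching age misses this. Most may look ingested when only a minority are, so the ranking could reflect staining instead of entry.

Hold the order and measure position. Label conidia before adding them, keeping serum constant across knockdowns. Fix at six hours, stain membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes, and collect confocal z-stacks through the whole cell. In orthogonal views, accept a conidium as internal only if it lies entirely within the cell boundary. Score 100–200 cell-associated conidia per well, with three wells per knockdown in each of three independent experiments. Rank the receptors using 100 × internal / (internal + surface-bound).

The evidence for this artifact is narrow, so check your own line by seeing whether plainly external conidia stain brightly under the original protocol.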